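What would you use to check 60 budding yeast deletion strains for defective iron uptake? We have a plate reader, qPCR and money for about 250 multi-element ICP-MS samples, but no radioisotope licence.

I'd screen all 60 for growth under iron limitation in the plate reader, then use ICP-MS on the best candidates. Growth is a sensitive first test because uptake mutants can have nearly normal iron content when iron is plentiful.

Use synthetic complete medium in three conditions: untreated, with about 80 µM of the iron chelator bathophenanthroline disulfonate (BPS), and with BPS plus excess iron to show rescue. First titrate BPS from about 20 to 160 µM to find the dose that best separates the parent from a fet3 or ftr1 deletion, and include those controls on every plate. Inoculate washed cells at OD 0.02 to 0.05 and follow three independent cultures for 48 hours at 30 °C, comparing each strain with its own untreated growth. The iron complex of BPS is red, so read at 660 to 700 nm with matching blanks.

For ICP-MS, 20 candidates plus two controls, in triplicate at normal and mildly limiting iron, take 132 samples, leaving room for a pilot, blanks and repeats. Harvest about 10 to 20 OD units in mid-log phase, wash twice with cold 1 mM EDTA and once with water, and digest in acid-washed tubes. Look for low copper as well as low iron, since Fet3 needs copper.

Read molybdenum too, as it can rise in uptake mutants even when iron and copper look normal. This may depend on medium and growth phase, so check in the pilot that your medium contains molybdate and that fet3 shows the rise, trying a post-diauxic harvest as well. Mitochondrial defects also raise molybdenum, so treat it only as a lead.

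Iron content doesn't measure uptake rate, so choose follow-ups by what you need to know:

- For direct evidence of uptake, give 1 to 2 µM iron-57, which is stable and needs no radioisotope licence, and sample over 5 to 30 minutes with a control on ice. Agree the isotope method with the facility first.
- To check iron sensing, run qPCR for FIT2, FIT3 and FET3. High expression in normal medium suggests starvation or faulty iron-sulfur signalling, while failure to induce in BPS suggests a regulatory defect.
- To test the reduction step, use a colorimetric ferric reductase assay on whole cells.

Also spot the hits on glycerol, since petites are common in deletion collections and have disturbed iron regulation. Include plates with extra iron or copper, which often rescue uptake mutants but won't rescue petites.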